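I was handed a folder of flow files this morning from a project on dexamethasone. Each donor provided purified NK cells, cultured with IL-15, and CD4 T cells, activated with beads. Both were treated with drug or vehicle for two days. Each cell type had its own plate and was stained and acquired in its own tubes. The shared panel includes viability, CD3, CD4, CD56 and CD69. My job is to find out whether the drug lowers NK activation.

NK cells can take CD3 from activated T cells that they touch, and they can also look CD4-dim after being cultured together. Since this project involves both cell types, I need to consider that before excluding either marker. Had they shared wells, a negative gate could discard real NK cells, probably the ones that had made contact. I would then want NK cells marked with a tracking dye before mixing, so that I could count them by their origin.

But were they ever together? They grew on different plates and stayed in different tubes right through acquisition. These NK cells had no opportunity to touch the bead-activated T cells, so the standard gate suits these files.

I will select live singlets, take the CD3-negative, CD4-negative, CD56-positive population, and measure CD69 with the same threshold for drug and vehicle. Then I will calculate the difference within each donor. I will also tabulate viability, since drug toxicity would affect my interpretation. The existing files are enough for the job.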